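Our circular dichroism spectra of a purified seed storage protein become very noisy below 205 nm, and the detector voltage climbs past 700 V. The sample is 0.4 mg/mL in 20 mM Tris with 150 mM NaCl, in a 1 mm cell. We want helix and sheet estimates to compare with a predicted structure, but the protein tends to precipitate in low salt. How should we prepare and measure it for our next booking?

Replace the chloride and shorten the path length, keeping the ionic strength up. Chloride absorbs strongly below about 200 nm and Tris adds to it, starving the detector of light.

Dialyse into 10 mM sodium phosphate at your current pH with 150 mM sodium fluoride, which is toxic and must be kept away from acid. Test a small aliquot overnight first. If it precipitates, try 50 to 100 mM sodium sulfate instead. Aim for about 1 mg/mL in a 0.2 mm cell, or 0.15 mg/mL if you only have the 1 mm cell. If the protein needs NaCl, use a 0.1 mm cell at 1 to 2 mg/mL, which cuts buffer absorbance tenfold.

Spin the sample just before measuring, since aggregates scatter light, then determine the supernatant concentration by A280. Concentration errors feed directly into the helix estimate.

Purge well with nitrogen and run the dialysis buffer first in the same cell. High voltage with buffer alone points to the buffer, cell, purge or lamp. Scan from 260 to 185 nm at 50 nm/min with a 1 nm bandwidth, averaging five scans, and subtract the blank. Discard data above about 600 V.

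Fit with BeStSel and compare against DSSP fractions from your prediction, using the mature sequence. Aim to reach 190 nm, as sheet estimates become less reliable with a 200 nm limit.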